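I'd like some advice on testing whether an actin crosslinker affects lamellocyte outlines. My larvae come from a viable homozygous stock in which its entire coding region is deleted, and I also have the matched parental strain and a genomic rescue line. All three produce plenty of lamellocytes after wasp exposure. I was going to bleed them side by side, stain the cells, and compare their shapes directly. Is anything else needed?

Your direct comparison is sound. Leftover protein can conceal a lamellocyte phenotype when RNAi starts late or weakly, which is why Tep4-Gal4 is preferred for knockdowns. In your homozygous deletion stock, neither the larvae nor their mothers make the protein, so there is nothing to deplete and no driver to choose.

1. Rear and infest the three genotypes in parallel.
2. Bleed third instars only, because the larger, elongated lamellocytes of prepupae would skew the measurements.
3. Let the cells settle for an hour on glass treated with 0.5 mg/ml concanavalin A, then fix and apply phalloidin and anti-Atilla.
4. Working blind, measure the area and circularity (4π × area / perimeter²) of Atilla-positive cells, and tally dorsal ruffles separately.
5. Compare genotype averages across independent infestations.

A defect that the rescue corrects can be assigned to your gene, although a whole-animal deletion cannot tell you which tissue needs it. If the cells look normal, the crosslinker is dispensable for shape within the sensitivity of this assay.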